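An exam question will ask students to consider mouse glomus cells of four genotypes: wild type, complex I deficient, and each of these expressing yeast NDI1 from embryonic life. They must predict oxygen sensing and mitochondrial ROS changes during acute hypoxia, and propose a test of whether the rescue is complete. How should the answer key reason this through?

1. A targeted probe reports on its own compartment, so each genotype has two ROS responses. In wild type, hypoxia raises the intermembrane signal and lowers the matrix signal.

2. Losing complex I removes oxygen sensing and the normal intermembrane rise, but the matrix fall remains.

3. Adding NDI1 restores sensing and the intermembrane rise. The matrix signal now rises too, possibly because accumulated reduced ubiquinone slows or reverses the enzyme.

4. Wild type with NDI1 also shows a rise in both compartments. The reversal therefore follows NDI1 expression, and this genotype cannot stand in for normal.

5. Since rescued and wild-type cells agree in function and intermembrane direction, those measurements cannot reveal the difference. The test must compare matrix responses, with and without NDI1, against wild type.

6. Oxidation raises the 400/484 nm excitation ratio of roGFP. Target it to the matrix in cells with no other GFP, record before, during and after hypoxia, and take the sign of the hypoxic ratio minus baseline. Verify the probe last with 0.1 mM hydrogen peroxide.

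Award full marks for this comparison and the conclusion that function is rescued while matrix redox signaling is altered.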